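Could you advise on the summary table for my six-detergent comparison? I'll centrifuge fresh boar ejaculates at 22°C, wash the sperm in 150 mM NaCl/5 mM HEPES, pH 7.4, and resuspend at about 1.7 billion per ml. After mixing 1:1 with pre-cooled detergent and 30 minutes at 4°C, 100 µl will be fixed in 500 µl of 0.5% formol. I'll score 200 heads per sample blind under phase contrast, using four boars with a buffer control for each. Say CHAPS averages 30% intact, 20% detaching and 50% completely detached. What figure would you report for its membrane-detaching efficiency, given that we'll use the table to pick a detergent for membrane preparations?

I'd report 50% complete detachment for CHAPS, with the standard deviation across the four boars and the buffer control beside it. Keep all three categories in the table. You can also list 70% as affected, but I wouldn't use that as the efficiency, because membrane that is still partly attached is likely to pellet with the heads. For a preparation, you want the membrane that has come free.

I do think about the chilling, since boar sperm are prone to cold shock. Could that be doing the detaching? Cold can make their membranes leaky and damage acrosomes, so I wouldn't expect perfectly intact controls. However, all six detergents get the same cooling, and each boar's buffer control measures what cooling, washing and fixation do without detergent. Any contribution from cold will therefore be visible in your table, and a shared background won't reorder the detergents. You are also choosing a procedure to release membranes at 4°C, so total detachment under those conditions is the useful quantity. I see no need to change the design.

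As for precision, counting 200 heads at around 50% gives a standard error of roughly 3.5 percentage points per sample, before any variation among animals. I'd calculate the percentages separately for each boar, treat the sample size as four, and compare detergents within boars. A lead of a few points would mean little, whereas a lead of 15 or 20 points in all four would be a good basis for choosing.

So the row would read "CHAPS: 50% completely detached, 20% detaching, 30% intact", with the detergent concentration stated, and I'd sort the table by the first of those figures.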